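Look at human cells six hours after introducing a nuclease that cuts ribosomal DNA, and you might decide that trimming of broken ends ignores the cell cycle. At two hours you'd have seen a strong dependence. The slower cells catch up, possibly because they keep being cut.

You might equally decide that macrophage subtypes have the same effect on fibroblasts, if you tested only their second day's secretions. The distinguishing cytokines came out on day one. In each case, time has erased the contrast.

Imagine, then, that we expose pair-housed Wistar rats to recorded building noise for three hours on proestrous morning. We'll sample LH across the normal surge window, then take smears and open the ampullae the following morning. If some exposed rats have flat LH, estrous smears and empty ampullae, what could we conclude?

Again we'd be reconstructing a history from its ending. An ampulla already vacated looks like one never filled, so we could overstate how often noise prevents ovulation. The smear won't help, since it reflects estradiol exposure.

We could say only that normally timed ovulation was disrupted. Some stressed mice with flat evening LH and empty ampullae have oocytes further along, apparently from early ovulation. Whether our rats would is something to check. So remove both oviducts intact, tease them open along their full length, and record the position as well as the number of oocytes. Only if both are empty should you report no ovulation detected by that morning.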